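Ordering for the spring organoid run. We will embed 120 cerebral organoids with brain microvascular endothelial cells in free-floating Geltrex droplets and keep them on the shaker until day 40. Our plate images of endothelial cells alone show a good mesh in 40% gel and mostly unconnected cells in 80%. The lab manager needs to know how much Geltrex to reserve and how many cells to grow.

1. Budget for 80% Geltrex, despite the plate images. The droplet is a temporary carrier: as it degrades, cells reach the organoid and form networks there.
2. Do not budget for 40% or a halfway value, because even 60% droplets break easily during collection and shaking.
3. Allow 20 µL of gel and 5 µL of cells at 10 million per mL per organoid. That totals 2.4 mL and 6 million cells, plus spare.
4. Check droplet survival and networks on a few shaken organoids first, because evidence is limited and lots vary.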